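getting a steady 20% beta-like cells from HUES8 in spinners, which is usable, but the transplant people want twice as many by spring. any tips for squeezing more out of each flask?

I'd go after cell number first, because doubling purity is harder, and a second spinner is the surest way to hit a spring deadline. Count total cells at each stage of your next run to see where you're losing them.

If the losses come early, seed around 0.5 to 0.6 million cells per mL with 10 µM Y-27632 and adjust stirring, usually near 70 rpm, to keep clusters around 200 to 300 µm. Check that small clusters aren't being aspirated at feeds, and feed more before raising density.

For purity, look at PDX1/NKX6.1 after stage 4. Below about 50%, try extending that stage by a day or two, or adding 100 ng/mL EGF and 10 mM nicotinamide. If progenitors are plentiful but chromogranin stays low, replace your ALK5 and gamma-secretase inhibitors, then test 1 µM latrunculin A for the first 24 hours of endocrine induction, watching for toxicity. Try these on clusters from one flask in six-well low-attachment plates on a shaker at about 100 rpm, and confirm the winner in a spinner.

If those fail, check the double positives for CDX2, an intestinal marker that may signal poor endocrine potential. If many have it, pilot 50 ng/mL Noggin through stages 2 to 4. It can cost you progenitors, so keep it only if beta-like yield rises.

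Ask the transplant team whether they need more cells or higher purity. Reaggregation and CD49a sorting raise the percentage but cost you cells. If it's numbers, start freezing dissociated batches now, after checking recovery and function on a trial thaw.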